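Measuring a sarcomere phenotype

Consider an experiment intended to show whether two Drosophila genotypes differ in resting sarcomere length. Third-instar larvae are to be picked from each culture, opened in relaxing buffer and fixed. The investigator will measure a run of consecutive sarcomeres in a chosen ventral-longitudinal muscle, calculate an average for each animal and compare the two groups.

These animals share a stage, but their sizes are unrecorded. Sarcomere length correlates with larval size, most probably within the third instar as well, so a growth difference may pass for a muscle defect. Because laboratories obtain differing results, establish the slope of sarcomere length on fibre length locally, using some 20 uniformly prepared controls of varied size. That slope times the difference in mean fibre length between genotypes estimates the share due to size. Unless this is clearly negligible, match or adjust for fibre length before assigning a phenotype.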